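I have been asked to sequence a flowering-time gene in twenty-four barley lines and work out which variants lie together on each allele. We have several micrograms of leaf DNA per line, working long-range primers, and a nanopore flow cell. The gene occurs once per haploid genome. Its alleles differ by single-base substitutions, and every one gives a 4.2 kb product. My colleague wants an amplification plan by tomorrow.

My first question is whether anything here needs a special cycling schedule. If I had a few dozen templates ranging from under 1 kb to 10 kb, I would need heavy amplification while keeping the long ones in play. I would then tag them and use four ten-cycle rounds, carrying a third of the bead-cleaned product into fresh mix each time, before considering fractionation.

But every allele here is 4.2 kb. No shorter allele exists to outrun a longer one, so the length-dependent ratio of gains is one, whatever power I raise it to. Template is plentiful too. Repeated cleanups would only add handling.

I will run one ordinary long-range PCR per line from about 100 ng, using the fewest cycles that give a clean band, since late cycles encourage chimeras that confuse phasing. I will include a water control, confirm the size on a gel, purify, barcode, and pool equal masses, which here means equal moles. Then I can sequence, call variants, and phase them in the normal way.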